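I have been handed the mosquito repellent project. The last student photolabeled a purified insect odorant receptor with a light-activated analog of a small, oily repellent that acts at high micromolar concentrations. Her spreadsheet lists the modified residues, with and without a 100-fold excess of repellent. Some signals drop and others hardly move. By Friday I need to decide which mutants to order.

My instinct is to delete the unchanged rows, but a real site can stay labeled if the probe binds more tightly or shares the pocket. I'll mark them unresolved. I need a probe titration, looking for sites that label early and plateau. Protected sites that label at low concentrations go first. Reproducible unprotected ones that do so go second, advancing if structural or functional evidence supports them. Nonsaturating sites go last. Before ordering, I'll dock both compounds, because the repellent's pocket may sit one or two helical turns from the label.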